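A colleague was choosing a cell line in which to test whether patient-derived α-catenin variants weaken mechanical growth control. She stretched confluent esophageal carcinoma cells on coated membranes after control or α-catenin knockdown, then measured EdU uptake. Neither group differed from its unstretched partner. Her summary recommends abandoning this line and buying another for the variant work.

Block focal adhesion kinase (FAK) and redo both knockdown comparisons. Membrane stretch can stimulate growth through FAK, offsetting junctional suppression and leaving knockdown nothing visible to reverse.

She should keep PF-573228, starting at 10 µM, on stretched and unstretched cultures from two hours beforehand through labeling, retain vehicle controls, and verify that phospho-FAK no longer rises. The line suits her variants if the stretched-to-unstretched EdU ratio falls below one under inhibition and recovers with α-catenin depletion. Experience elsewhere is mixed, so she needs this check before deciding either way.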